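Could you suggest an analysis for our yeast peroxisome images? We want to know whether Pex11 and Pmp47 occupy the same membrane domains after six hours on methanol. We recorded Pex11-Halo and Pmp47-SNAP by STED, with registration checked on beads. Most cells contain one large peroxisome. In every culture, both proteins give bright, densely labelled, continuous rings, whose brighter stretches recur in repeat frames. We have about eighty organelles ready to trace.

Most people would correlate the two STED profiles directly, and here that is right. It fails when one protein is so scarce that its profile becomes chance dots, pulling r towards zero. That situation calls for confocal GFP on the scarce partner, with Halo and STED on the membrane marker. Both of your proteins give dense, reproducible rings, so switching would only sacrifice resolution. Trace each peroxisome, sample both STED channels along the contour, and calculate Pearson's r. Report the distribution and compare it with circularly shifted profiles.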